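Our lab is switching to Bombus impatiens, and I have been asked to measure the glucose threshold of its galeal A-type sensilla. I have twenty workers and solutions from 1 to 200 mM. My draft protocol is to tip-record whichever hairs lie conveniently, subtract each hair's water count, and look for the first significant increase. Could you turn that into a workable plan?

Choose your hairs before presenting glucose. In B. terrestris, positions 4–6 from the tip give more water spikes than 1–3, and these are inseparable from sugar spikes. Solutes quiet that activity, so subtraction or an additive position adjustment can erase a real response.

Your species may differ, so map it first.

1. Apply water at every accessible position.
2. Follow the quietest hairs through a lactose series to check their background.
3. Record those same positions in all workers, excluding the rest.
4. Find the lowest glucose concentration significantly exceeding water, accounting for repeated measurements and multiple tests.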